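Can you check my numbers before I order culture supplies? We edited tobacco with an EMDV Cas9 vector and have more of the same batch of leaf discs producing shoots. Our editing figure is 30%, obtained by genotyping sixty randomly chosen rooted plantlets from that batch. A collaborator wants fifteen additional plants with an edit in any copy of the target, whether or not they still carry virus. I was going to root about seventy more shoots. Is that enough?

Yes, seventy is a sensible number, and you can use your 30% as it stands.

Estimates go wrong with this vector when the percentage comes from indel reads in infected leaves. Regeneration appears to favor uninfected cells, so only about half that percentage turns up as edited plants. Your figure comes from rooted plantlets, which have already passed through regeneration. Any such loss is included, and halving again would double your work for no reason.

The ordinary calculation applies. Divide the plants needed by the observed fraction, giving 15 / 0.30 = 50 plantlets on average. Seventy should yield about 21 edited plants, which leaves a reasonable cushion for chance and for uncertainty in your estimate.

Choose shoots in the same way as before, taking them from separate discs where possible, and root them on hormone-free medium for about three weeks. Genotype every target copy, and keep the remaining cultures until you have confirmed fifteen. Tell your collaborator which plants test positive for virus, so that they can be moved and grown under suitable containment.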